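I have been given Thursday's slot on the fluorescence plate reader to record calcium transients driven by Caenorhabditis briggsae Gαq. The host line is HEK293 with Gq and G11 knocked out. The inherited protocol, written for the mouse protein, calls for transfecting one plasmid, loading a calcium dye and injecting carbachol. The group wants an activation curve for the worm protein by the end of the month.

Reading calcium still requires a folded G protein that couples to the receptor. Worm Gαq may give nothing under mouse conditions, and nothing with only the chaperone RIC-8A or only extra M3 receptor, because both can be necessary at once. I will therefore cotransfect 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector per 10 cm dish from the outset. The support for this is narrow and labs disagree, so I will check it against single additions and no additions, pairing every mix with a Gαq-free control.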